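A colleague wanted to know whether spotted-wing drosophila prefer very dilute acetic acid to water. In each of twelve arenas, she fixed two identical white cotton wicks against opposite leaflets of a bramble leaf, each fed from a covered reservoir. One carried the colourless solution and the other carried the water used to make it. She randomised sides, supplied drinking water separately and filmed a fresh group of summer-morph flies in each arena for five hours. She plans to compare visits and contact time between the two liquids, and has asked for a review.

Her comparison is sound, and water is the right control.

Water sets too low a baseline when a bait differs from it as an object. A gel or paste sits on a leaf as a moist, visible lump, and flies may investigate such a lump even when it contains no food. In that situation, the bait needs to be paired with plain agar, with an agar-against-water pairing to measure the response to the blank. Merely topping up a water droplet may not remove the difference.

Here, both liquids reach the flies through identical reservoir-fed wicks. The two choices share their shape, colour, texture and wetness for the whole recording, so whatever draws a fly to a damp wick acts on both sides. Only the acid differs, and agar would add nothing to this question.

She can proceed as follows.

1. Score both wicks over the same five hours, using one definition of a visit and, ideally, coded videos.
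2. Total the visits and contact time for each wick. The sample size is twelve arenas, however many landings occur.
3. Compare visits with a paired test, such as a signed-rank test on the acid-minus-water differences.
4. Model contact time separately, keeping the pairing by arena, because staying at a wick is a different behaviour from arriving at it.
5. Report the acid-to-water ratio for each measure with a confidence interval, for example by resampling whole arenas.

A ratio clearly above one would indicate a preference for the acid at this concentration, and a ratio clearly below one would indicate a preference for water. A wide interval spanning one would leave the question open. Her conclusion will apply to summer morphs at close range, and will not establish that the solution draws flies across a crop.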